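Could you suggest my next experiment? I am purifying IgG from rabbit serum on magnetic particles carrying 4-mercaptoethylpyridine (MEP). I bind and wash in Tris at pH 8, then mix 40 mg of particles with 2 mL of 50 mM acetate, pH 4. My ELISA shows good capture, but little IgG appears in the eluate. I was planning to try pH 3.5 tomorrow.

Strengthen the acetate first. At your 20 mg/mL of particles, dilute buffer can leave most IgG bound, even at lower pH. Mix for ten minutes in 0.5 M acetate (roughly 0.08 M sodium acetate plus 0.42 M acetic acid, adjusted to pH 4). Expect about three quarters to come off, with more contaminating protein. Keep the full 2 mL, because thicker suspensions release less. Results differ between labs, so compare 0.05–1 M on aliquots by ELISA and SDS-PAGE, and take the weakest buffer that gives enough antibody.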